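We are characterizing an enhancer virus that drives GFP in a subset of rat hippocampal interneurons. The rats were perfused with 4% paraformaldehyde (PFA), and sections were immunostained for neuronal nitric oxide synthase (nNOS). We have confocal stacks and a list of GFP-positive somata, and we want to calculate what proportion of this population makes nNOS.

The detail that matters is the 4% PFA, which can hide nNOS, probably by masking epitopes.

Suppose N somata carry GFP and a fraction f belong to nNOS-expressing cells. Only a fraction s of those have somatic nNOS, because some stain only in processes. Fixation leaves a fraction d of these detectable. With specific staining, the double-positive count is D = N × f × s × d, so D/N underestimates f.

Fixation controls d. In mice, 4% PFA can hide roughly half the positives. The evidence is thin, so check the loss in your rats.

Fix new tissue briefly in 1% PFA in 0.1 M phosphate buffer, pH 7.4, avoiding 4% even for perfusion. Shortening a 4% fix may not suffice. Pilot one, two and four hours of immersion at 4°C, all unvalidated, and keep the shortest that preserves morphology and GFP. Stain 4% tissue alongside.

Score thin confocal planes, since neighboring pyramidal cells may now stain. Report 100 × D/N per rat, with the fixation, as a lower bound.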